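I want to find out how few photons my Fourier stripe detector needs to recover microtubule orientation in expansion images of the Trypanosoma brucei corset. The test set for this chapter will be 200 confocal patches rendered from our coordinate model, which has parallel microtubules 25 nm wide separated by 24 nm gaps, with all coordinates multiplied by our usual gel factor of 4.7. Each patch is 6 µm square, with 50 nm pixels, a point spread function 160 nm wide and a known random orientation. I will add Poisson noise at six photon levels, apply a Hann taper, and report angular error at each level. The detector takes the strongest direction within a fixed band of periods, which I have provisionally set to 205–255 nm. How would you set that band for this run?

The repeat in your model is one microtubule plus one gap, or 49 nm, which becomes 230.3 nm after expansion. That is almost exactly the middle of your provisional band. In a real specimen, antibodies would thicken the apparent microtubules and the gel might expand unevenly, but these patches come from coordinates multiplied by one exact number. Their period is known, and there is no specimen variation for the band to accommodate.

Does the whole peak fit inside it? A 6 µm patch holds about 26.1 periods, and your limits correspond to 23.5 and 29.3 cycles per patch. The Hann taper spreads the main lobe about two frequency bins to either side, from roughly 24.1 to 28.1, so it fits with a little room to spare. The taper also keeps leakage from the mean brightness and the patch edges small at that distance from the origin.

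Sampling is comfortable at 4.6 pixels per period. Blur costs more. Taking 160 nm as the full width at half maximum of a Gaussian, about 18% of the modulation survives at this frequency. That raises the number of photons you need, which is part of what you are measuring, but it does not appreciably move the peak. The second harmonic, near 115 nm, is weak to begin with because stripes and gaps are almost equally wide, and the blur practically erases it. Extending the band to include it would gain nothing.

At the lowest photon levels, a noise peak will sometimes beat the true one and give a large angular error. A wider band would admit more such competitors. A much narrower one would exclude some, but would begin to clip the peak and favour orientations that happen to fall well on the Fourier grid.

I would keep 205–255 nm and run all six levels with it unchanged. I am confident in that choice for this test set, and the photon threshold you obtain will describe a corset with this known, uniform spacing.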